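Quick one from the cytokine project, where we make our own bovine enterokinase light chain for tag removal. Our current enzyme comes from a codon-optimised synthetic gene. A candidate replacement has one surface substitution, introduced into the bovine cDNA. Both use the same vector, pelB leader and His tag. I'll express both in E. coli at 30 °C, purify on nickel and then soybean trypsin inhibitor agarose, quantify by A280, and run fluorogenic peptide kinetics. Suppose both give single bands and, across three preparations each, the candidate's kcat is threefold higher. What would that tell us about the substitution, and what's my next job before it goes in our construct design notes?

Remember that kcat is the maximum rate divided by the amount of enzyme, and A280 counts protein whether it works or not. A single band cannot show correct folding either. Your inhibitor column helps considerably here, because it selects molecules with a formed binding site. One surface substitution is also unlikely to change absorbance anywhere near threefold, and three preparations make a lucky batch unlikely.

It is tempting, then, to credit the amino acid. That assumes it is the only relevant difference, but one enzyme comes from a codon-optimised gene and the other from bovine cDNA. The genes may differ at many codons, which can alter how quickly and how abundantly the chain is made. Matching the vector, leader and tag does not remove that difference, and every repeat preparation reproduces it.

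Could this matter after purification? Enterokinase light chain needs several correct disulfides and a precisely processed amino terminus. Heavy expression can strain export and oxidative folding, producing poorly active forms of almost identical size. Folding mostly happens after export, which weakens a direct link to translation speed, and the inhibitor column should remove badly folded material. However, binding a tight inhibitor is not the same as turning over substrate, and the inhibitor can stabilise an imperfect active site. Some sluggish enzyme could therefore pass both columns.

A surface residue can certainly affect catalysis, so the gain may be real. But your design notes will be used to transfer that substitution into other constructs, which is exactly what this comparison has not tested.

Record that the candidate construct gives threefold higher apparent kcat, with the cause unassigned. Your next job is to put the substitution into the codon-optimised gene and compare it with the current enzyme, prepared side by side. I would trust the measured difference, but the gene background is enough of a risk to withhold credit from the substitution until then.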